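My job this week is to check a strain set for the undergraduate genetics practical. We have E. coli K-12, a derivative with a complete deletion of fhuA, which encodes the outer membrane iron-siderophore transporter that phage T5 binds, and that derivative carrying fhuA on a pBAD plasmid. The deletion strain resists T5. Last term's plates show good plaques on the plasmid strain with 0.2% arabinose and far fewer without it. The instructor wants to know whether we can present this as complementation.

Most people would start by comparing induced and uninduced titers, with the parent and the deletion strain as references. Before doing the same, I want to think about whether the arabinose could fool me.

It can when the missing gene belongs to sugar or surface-polysaccharide metabolism. There the inducer is also a possible input to the damaged system and may restore some receptor by itself. Neither a pathway map nor a negative bulk polysaccharide assay rules that out, and the mutant without the gene has to be tested on the same sugar before the gene gets credit.

Here the deleted gene encodes the receptor protein itself, and the whole coding sequence is gone. There is no blocked sugar pathway for arabinose to relieve, and no change in sugar supply can make FhuA without its gene. The plasmid is the only source. The ordinary comparison is therefore right, and I will go ahead with it.

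1. I will grow the three strains, keeping selection on the plasmid strain.
2. I will prepare parent and plasmid-strain lawns with and without 0.2% arabinose, plus the usual deletion-strain lawn to confirm that the stock is still resistant.
3. I will spot a tenfold T5 dilution series on each and count at dilutions that give separate plaques.
4. I will calculate titer as plaques divided by the product of the volume plated and the dilution, and then divide by the parent's titer on the same medium.
5. I will repeat the assay from fresh colonies to make sure it is dependable enough for a class.

The plaques without arabinose probably reflect leaky expression, and I will warn the students that uninduced does not mean off. If the induced strain plates about as well as the parent, I will tell the instructor that this is straightforward complementation and that the practical can run as written.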